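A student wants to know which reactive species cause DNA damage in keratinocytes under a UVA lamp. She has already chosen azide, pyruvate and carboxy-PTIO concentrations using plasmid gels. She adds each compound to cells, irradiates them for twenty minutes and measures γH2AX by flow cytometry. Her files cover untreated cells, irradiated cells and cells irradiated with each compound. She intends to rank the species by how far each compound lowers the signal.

**Question 1. If a compound fails to lower the signal, is its target unimportant?**

She cannot tell, because the compound might prevent UVA damage while causing damage of its own. Plasmid has no metabolism, membranes or nucleases, so her gels cannot exclude this. Carboxy-PTIO can protect naked DNA from cold plasma yet alone give roughly 60% comet damage in lymphocytes, with or without plasma. Evidence for this is narrow, and in some other cells it lowers γH2AX. She must test her own keratinocytes, reporting each species' role as undetermined meanwhile and naming reagent damage as a possible confounder.

**Question 2. What should she run?**

Above all, she needs unirradiated cells with each compound and each solvent, at the experiment's concentration, incubation time and temperature, alongside buffer and a positive control. If a signal exceeds buffer by more than replicate variation, she should reduce the concentration or contact time and confirm that plasmid is still protected. A compound with no harmless, effective condition must be replaced. She then runs compound and matched vehicle at zero and several UVA durations, below signal saturation, in at least three independent experiments.

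**Question 3. How should she read the new data?**

She plots raw signals first. A high, flat line indicates reagent damage, while a normal start with a gentler rise indicates protection. A line that follows the vehicle from zero shows no protection, and only then are uptake, depletion or an uninvolved target worth investigating.

With low, similar baselines, protection is 1 − (S − S₀)/(V − V₀). S and V are the irradiated signals with scavenger and vehicle, and S₀ and V₀ are their unirradiated values. This cannot correct for a toxic compound, whose flat line would score as perfect protection. Finally, because scavengers have several targets, she confirms each attribution with an unrelated scavenger or a direct measurement.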